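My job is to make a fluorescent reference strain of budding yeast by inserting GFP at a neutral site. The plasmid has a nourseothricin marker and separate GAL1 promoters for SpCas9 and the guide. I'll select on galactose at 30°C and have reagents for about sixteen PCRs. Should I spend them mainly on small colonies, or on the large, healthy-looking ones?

I would be judging cells by their growth while they carry an expensive construct that could come apart. Cells that lose the expensive part will multiply fastest, and nothing need announce the loss. I remember that some wild root bacteria quietly shed a marker plasmid, so that counts make a strong strain look weak. There the marker vanishes, whereas mine could stay and falsely reassure me.

The expense in my case is making nuclease and repairing breaks. The two promoters can recombine, which probably cuts out editing machinery and leaves resistance. Those cells would look healthiest while lacking GFP, and I could use up my reagents and decide that the site is hard to edit.

So I'll go small. Two-GAL1 plasmids tend to give large colonies with poor editing even when the insertion is harmless, a rule I wouldn't apply to a single-GAL1 plasmid. I'll plate thinly, wait four to five days, and test twelve small colonies plus four large ones, since I don't know the gap for this vector. My primers will sit outside the donor arms. I'll sequence clean positives, remove the plasmid, and make sure the chosen clone grows like its parent.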